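In Drosophila garland nephrocytes, inducing autophagy by Tor knockdown makes the GFP-mCherry-Atg8a reporter dimmer in the green channel, even though electron microscopy shows abundant autophagic vesicles. Inhibiting autophagy by Atg5 or Tsc1 knockdown makes it brighter. Reading more signal as more autophagy therefore ranks these genotypes backwards. Results differ between labs, so check this pattern in your own cells.

The experiments at risk are those that compare autophagy using tagged Atg8 or LC3 with scoring rules borrowed from another tissue. In fat body, this reporter forms large, easily scored vesicles. In nephrocytes, it does not mark large autophagosomes and its mCherry signal is irregular, so puncta counts and red/green ratios could mislead. Be alert when a known inducer dims your cells without producing clear puncta, especially in highly endocytic or degradative cells.

Basal, Atg5-dependent autophagy keeps the GFP signal down. The likely explanation for this, and for the dimming after Tor knockdown, is that autolysosomes rapidly consume the reporter. Alternatively, the knockdowns may change how much reporter is made. Atg5 and Tsc1 knockdown also brighten a GFP reporter that is not fused to Atg8a, although Tor knockdown does not dim it.

A workable readout is whole-cell GFP intensity, with lower values read as more autophagy, although it is not known to outperform puncta counts or ratios. Measure GFP across each cell, average the three brightest representative cells per animal, and divide by the mean of control animals. Use five to ten animals per genotype, and keep the driver and imaging settings the same throughout.

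Before scoring unknowns, image both channels in control, Tor knockdown and Atg5 knockdown cells. Check that GFP falls with Tor knockdown and rises with Atg5 knockdown, and note whether puncta track these controls.

The inverse pattern is known for these three knockdowns in this cell type. Do not assume that either it or the conventional reading holds for starvation, drugs, other genotypes or other cells. Run the same controls there.

If your controls show the inverse pattern, measure whole-cell GFP, score dimming as evidence of more autophagy, and confirm important hits by electron microscopy. If they do not, use a readout that does track them, such as puncta counts or electron microscopy.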